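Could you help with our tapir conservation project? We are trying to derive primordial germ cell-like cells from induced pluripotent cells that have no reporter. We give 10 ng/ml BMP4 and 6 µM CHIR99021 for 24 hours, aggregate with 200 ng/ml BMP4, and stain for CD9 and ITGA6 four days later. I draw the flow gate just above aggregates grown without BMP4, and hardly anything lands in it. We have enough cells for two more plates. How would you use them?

Aggregates grown without BMP4 are not necessarily uninduced, because yours have already received BMP4 and a WNT agonist. In some lines, adding more after that exposure reduces germ cell formation. Your gate may therefore sit above the very population you want.

Keep the first 24 hours unchanged, since specification still requires BMP signaling. Divide the first plate equally among 0, 10, 50 and 200 ng/ml aggregate BMP4, treating zero as a recipe you might adopt. Set staining boundaries with fluorescence-minus-one controls, and run undifferentiated cells to see where the starting population lies, as they may also carry these antigens.

On day 4, sort double-positive cells from every dose and stain for SOX17, TFAP2C and POU5F1, checking that SOX2 is reduced. Half or more of the sorted cells may be something else. Compare the verified germ cell fraction and that fraction multiplied by live cells per aggregate.

Use the second plate for an independent repeat. The case for omission rests on sparse rhinoceros evidence, so your own titration must decide for tapir.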